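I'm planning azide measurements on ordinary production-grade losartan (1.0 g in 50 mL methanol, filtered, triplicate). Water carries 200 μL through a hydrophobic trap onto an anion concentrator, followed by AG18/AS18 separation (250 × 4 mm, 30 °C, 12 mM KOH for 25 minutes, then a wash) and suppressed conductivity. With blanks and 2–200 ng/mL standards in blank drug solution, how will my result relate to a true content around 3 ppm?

I'll start with the amounts. The solution holds 20 mg/mL of drug, so 3 ppm corresponds to 60 ng/mL azide, comfortably inside the calibration. Each injection delivers 12 ng, or about 0.3 nmol, which is ample for suppressed conductivity, along with 4 mg of losartan.

Could that much drug exhaust the concentrator? Production losartan is normally the potassium salt, so I have about 9 μeq of drug anion, and the methanol plug may carry some past the hydrophobic trap. Typical concentrators hold roughly tens of microequivalents, and the AS18 holds nearly 300. With the trap removing much of the drug as water dilutes the plug, one injection is unlikely to saturate either. Standards in drug solution also experience the same competition, which corrects a steady proportional loss. Accumulation matters more, so I would regenerate the trap between injections and watch for drifting retention or response.

Next I wonder about other anions, since conductivity cannot identify azide. Chloride elutes well before it, and weak hydroxide holds divalent sulfate back strongly. Bromide and nitrate are the more plausible neighbours. Just 1 ppm of nitrate would add roughly 20% if it overlapped completely, but a long run at 12 mM KOH gives room to separate such small peaks. I think appreciable overlap is unlikely, and a mixed-anion spike would confirm the resolution on this column.

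Finally, hydrazoic acid is volatile and weak, with a pKa near 4.7. Nothing in the preparation acidifies the sample, though, and after suppression the peak is roughly micromolar or less, so it remains about 95% ionised or more. Neither evaporation nor curvature should matter much.

I therefore expect a result close to the true content, about 60 ng/mL or 3 ppm, roughly within 10%, provided the standards are expressed as azide ion and any azide in the blank drug is accounted for.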